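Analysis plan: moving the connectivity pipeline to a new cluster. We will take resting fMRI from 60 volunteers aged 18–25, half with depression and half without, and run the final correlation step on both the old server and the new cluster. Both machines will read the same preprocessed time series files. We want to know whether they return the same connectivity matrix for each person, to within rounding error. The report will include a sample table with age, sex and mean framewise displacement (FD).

Head motion will be reported as mean FD, with no further motion analysis.

A fuller description matters when connectivity is related to differences between people. In young adults, the overall amount of movement accounts for only about half the variance across FD features, so patients and controls with similar means could still differ in spikiness, frequency content or autocorrelation. A comparison of diagnoses would therefore call for checking about five principal components of those features.

Here, each scan is compared with itself. Both machines read the same files, so every jerk and drift, along with any artifact it leaves, is identical on the two sides. No aspect of motion can be confounded with the choice of machine.

We will fix a numerical tolerance in advance, subtract each person's old matrix from the new one, and record the largest absolute difference. Anything above the tolerance will be investigated as a computing discrepancy. If all 60 pairs pass, we will adopt the new cluster and list mean FD simply to describe the sample.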